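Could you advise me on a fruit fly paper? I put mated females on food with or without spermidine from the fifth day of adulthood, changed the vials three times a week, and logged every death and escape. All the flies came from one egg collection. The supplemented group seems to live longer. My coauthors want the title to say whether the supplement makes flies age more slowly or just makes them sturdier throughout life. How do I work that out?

That title needs another experiment, so start a fresh egg collection on separately prepared food.

You could fit the Gompertz hazard, h(t) = a·exp(bt), and announce whichever parameter changes significantly. But baseline a and slope b compensate for each other, so extra early losses in supplemented vials can pass for slower aging. Your next batch could gain just as much life and divide the gain quite differently. Resampling vials cannot reveal this.

For now, count time from day five and lead with survival curves and the Cox hazard ratio. Give a and the mortality doubling time, ln(2)/b, with intervals, as a description of these flies. However small the P value, write that the split awaits replication.

Then fit the new batch separately. With Δb as supplemented minus control slope and SE as its standard error, calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and repeat for Δlog(a). Choose your title only if the effects return with similar sign and magnitude. This caution comes from limited mouse evidence, so your repeats will show how stable flies are.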